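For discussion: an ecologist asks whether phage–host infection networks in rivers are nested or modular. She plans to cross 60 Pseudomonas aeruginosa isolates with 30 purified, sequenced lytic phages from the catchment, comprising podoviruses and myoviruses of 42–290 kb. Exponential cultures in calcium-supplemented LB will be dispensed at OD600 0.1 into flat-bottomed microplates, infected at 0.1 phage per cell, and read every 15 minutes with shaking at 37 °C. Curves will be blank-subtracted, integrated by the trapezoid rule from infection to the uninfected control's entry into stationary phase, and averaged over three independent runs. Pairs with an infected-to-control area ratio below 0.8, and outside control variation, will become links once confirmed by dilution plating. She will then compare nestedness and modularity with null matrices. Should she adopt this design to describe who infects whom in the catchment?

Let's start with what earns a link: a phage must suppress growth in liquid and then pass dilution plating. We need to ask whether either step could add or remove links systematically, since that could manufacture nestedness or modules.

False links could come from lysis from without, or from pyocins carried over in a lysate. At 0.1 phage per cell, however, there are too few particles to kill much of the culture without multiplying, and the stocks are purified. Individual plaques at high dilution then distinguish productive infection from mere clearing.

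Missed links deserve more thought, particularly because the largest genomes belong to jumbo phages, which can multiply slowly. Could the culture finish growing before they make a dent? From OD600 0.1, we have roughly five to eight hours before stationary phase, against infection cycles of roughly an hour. On paper that looks sufficient, but cycle times do not tell us when a whole culture clears. We have to rely here on what has been observed experimentally: some P. aeruginosa jumbo phages cause lysis only after the control reaches stationary phase. Examples are few, so this is a risk for her largest phages rather than a certainty.

If she changed nothing, those pairs would follow their controls throughout the window and give ratios near 1 in all three runs. She would read that agreement as solid resistance, and would never plate them because only hits are confirmed. A broad-range phage could then appear inactive or specialised, weakening real nestedness or removing the links between apparent modules. Null matrices would inherit the same gaps, and she could mistake differences in lysis timing for river ecology.

She should instead read and integrate every pair over a fixed 0–24 hours. Early killers should generally remain hits, since the area they remove still counts after regrowth. For confirmation she should use 0.3% top agar, as firmer overlays can hide jumbo plaques.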